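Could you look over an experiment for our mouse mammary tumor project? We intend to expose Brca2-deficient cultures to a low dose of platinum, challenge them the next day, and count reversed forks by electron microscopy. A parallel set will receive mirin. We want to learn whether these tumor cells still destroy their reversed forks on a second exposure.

Equating a mirin rescue with destruction could assign these cultures a defect they no longer show. In pre-dosed human BRCA1-null cells, mirin restores reversed forks despite intact DNA fiber tracts, so check for that in yours.

Run fibers on your two-dose schedule, with and without mirin, and score daughter-arm gaps away from the junction. If mirin prevents tract shortening, conclude degradation. If tracts are already intact, try the microscopy in BRCA-proficient cultures, including unprimed controls. Low reversal that mirin raises there supports forks being redirected toward reversal. If nothing changes, report only mirin-sensitive reversal.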